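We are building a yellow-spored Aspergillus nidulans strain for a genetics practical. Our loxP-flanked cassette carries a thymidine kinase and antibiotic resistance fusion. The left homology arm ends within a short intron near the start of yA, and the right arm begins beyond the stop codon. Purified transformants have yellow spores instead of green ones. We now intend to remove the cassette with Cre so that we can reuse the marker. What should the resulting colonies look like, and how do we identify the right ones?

Cre excision leaves a scar, consisting of one 34 bp loxP site plus any cloning sequence outside the two sites. An excisant's phenotype therefore depends on what remains of the gene and how well it tolerates that scar.

When an intact gene must work again, a scar in a short fungal intron can weaken it substantially, even with the splice signals preserved. A site about 7 bp upstream of the start codon is then preferable. Evidence for that preference is thin and results differ between labs, so it needs checking against wild type for each gene.

Here, however, the arms remove everything from the early intron to beyond the stop codon. Cre cannot return that sequence, so the deletion is permanent and the scar has no function left to impair. Keep the design and work out the expected results as usual.

1. Start from colour. Both the parent and the excisant lack most of yA, so both should be yellow. Selection must rely on the marker.
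2. Excision removes thymidine kinase and thus sensitivity to fluorodeoxyuridine. Find a dose that stops the parent, treat its protoplasts with Cre protein, and plate at that dose.
3. Resistance can also arise without Cre, so plate untreated protoplasts to measure the background.
4. Calculate the PCR products. If flanking primers give W bp from wild type, the deletion removes D bp and the scar adds S bp, an excisant gives W − D + S bp. Add a third primer inside the cassette, placed to give a product of a different size.
5. Excised and cassette bands together suggest mixed nuclei, so purify such colonies from single spores and retest them.

Keep a yellow, antibiotic-sensitive isolate that gives only the excised band. It is ready for the next transformation.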